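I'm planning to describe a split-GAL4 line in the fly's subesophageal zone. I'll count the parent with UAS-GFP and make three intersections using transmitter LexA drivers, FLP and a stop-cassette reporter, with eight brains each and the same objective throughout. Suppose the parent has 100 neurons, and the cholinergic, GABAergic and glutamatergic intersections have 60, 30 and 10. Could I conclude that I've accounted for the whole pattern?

You would be using agreement between totals to show that separately labelled groups contain the same cells. But when the pieces and the whole are counted in different genotypes, the pieces can both omit true members and include strangers. Those errors pull in opposite directions, so a tidy sum can conceal plenty of each.

Your intersections might, for example, miss twenty parent neurons and add twenty from elsewhere. You would announce a complete inventory while overlooking a fifth of the pattern, and could overstate whichever class gained the extras. Flip-out intersections can apparently label many cells outside the counted parent. Why is unsettled, and there is too little evidence to predict the extent in your line.

So the matching sum would be compatible with three nested subsets, but wouldn't justify calling them 60%, 30% and 10%, or saying that nothing remains. Compare positions and projections between genotypes, and look for leak in controls lacking FLP or one hemidriver. Then measure composition in the parent flies. Stain for GABA and divide double-positive cells by all GFP cells in each brain. For ChAT and VGlut, use in situ hybridisation, because their antibodies label cell bodies poorly. Until you have those measurements, name each population by its drivers and give only its count, spread and sample size.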